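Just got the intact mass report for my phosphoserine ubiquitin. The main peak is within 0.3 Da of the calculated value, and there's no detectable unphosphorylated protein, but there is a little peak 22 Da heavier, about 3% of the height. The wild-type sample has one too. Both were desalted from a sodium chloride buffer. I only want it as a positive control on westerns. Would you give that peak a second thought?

No, that's almost certainly a sodium adduct. Sodium replacing a proton adds 22 Da, and a trace commonly survives desalting from sodium chloride, which is why your wild type has it too. It forms during ionisation and won't affect a western.

With the right mass and no detectable unphosphorylated protein, your prep is ready to use. Freeze it in small aliquots and run the wild type alongside as a negative control. A 0.2 µm membrane helps retain something as small as ubiquitin.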